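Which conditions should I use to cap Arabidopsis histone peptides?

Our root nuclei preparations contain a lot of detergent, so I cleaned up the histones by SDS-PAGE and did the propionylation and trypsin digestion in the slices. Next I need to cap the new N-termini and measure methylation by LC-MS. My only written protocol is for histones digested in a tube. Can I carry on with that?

You need five times the usual phenyl isocyanate. With peptides from slices, an hour with 1% stock leaves some uncapped, which weakens the peaks you measure. Don't count on time alone to compensate.

Extract without formic acid and buffer to pH 8.5. Under a fume hood, combine 10 µl of peptides with 3 µl of newly prepared 5% (v/v) phenyl isocyanate in acetonitrile, then allow 90 minutes at 37 °C. Support for these settings is limited, so try an expendable slice and search with the cap as variable to reveal any leftovers.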